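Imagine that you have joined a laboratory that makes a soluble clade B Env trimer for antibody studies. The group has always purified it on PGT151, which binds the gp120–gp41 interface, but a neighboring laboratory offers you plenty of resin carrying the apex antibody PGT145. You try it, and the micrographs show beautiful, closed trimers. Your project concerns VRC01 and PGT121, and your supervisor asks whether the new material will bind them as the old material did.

Most of you will say yes, because neither antibody targets the apex. But the resin keeps or discards an entire trimer, with all its glycans. Favor certain glycoforms at the top, and you can change the population everywhere else, without anything showing in negative stain.

Your provisional expectation should be less CD4-site and V3-glycan binding after PGT145 selection. That comes from just one genotype, so test it on yours.

Here is the essential move. Divide one harvest among PGT145, PGT151 and the less selective 2G12, and give each eluate the same size exclusion. Capture equal amounts for surface plasmon resonance and probe every major epitope cluster, treating none as a constant for normalization.

Watch how high the curves rise as well as how fast they fall, because PGT121 can hold on just as tightly while finding fewer sites. Count those sites by Fab titration: divide the maximum Fab response by the captured trimer response, then multiply by trimer mass over Fab mass. Check differences against site-specific glycan analysis, and keep the column that preserves your two epitopes.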